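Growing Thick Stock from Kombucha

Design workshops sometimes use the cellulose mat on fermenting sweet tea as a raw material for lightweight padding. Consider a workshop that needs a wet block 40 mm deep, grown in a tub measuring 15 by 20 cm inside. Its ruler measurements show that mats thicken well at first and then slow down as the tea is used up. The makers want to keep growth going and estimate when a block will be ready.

The usual remedy is to pour a little fresh tea over the mat each day, but this can produce a heap of separate skins. As the mat gains weight, even a millimetre of liquid can put it under, and the bacteria begin again at the new air surface. The essential precaution is to secure the first mat as it forms.

1. Obtain woven stainless steel mesh with holes about 1 mm across. The hold comes from cellulose growing through these holes. A fine screen of around 0.2 mm looks easier to peel but provides no attachment. A coarse one of 2 mm becomes so deeply embedded that more of the crop stays behind.

2. Suspend the mesh from the rim so that it is flat and cannot shift, leaving more than 40 mm of headroom. Pour in inoculated tea until the meniscus meets the wires.

3. Wait for a mat to form in the mesh, then feed from above to a depth of about 1 mm daily. The dose in millilitres is one tenth of the area in square centimetres, or 30 mL for this tub. The mesh stays where it is as the block rises.

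4. Measure the thickness every day and look for pockets of liquid between layers. If you see any, first confirm that the base is still held. Cut back the dose if tea continues to collect.

5. Peel off the block, wash it and slice it from top to bottom. Stripes are normal, provided the layers do not slip over one another.

These settings come from a single Komagataeibacter xylinus strain in Hestrin-Schramm medium near 28 °C, where 40 mm would need roughly six to seven weeks of feeding. Kombucha may differ, so forecast from your own readings. Both aperture and dose are approximate. Try larger and smaller values in jars, noting grip, layer separation and residue on the wires, and include an equally fed jar without mesh.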